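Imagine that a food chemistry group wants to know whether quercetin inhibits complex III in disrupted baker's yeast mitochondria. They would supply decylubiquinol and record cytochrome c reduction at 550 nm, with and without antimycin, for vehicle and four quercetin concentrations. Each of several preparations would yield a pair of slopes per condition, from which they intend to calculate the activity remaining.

Begin with what each slope contains. Let E be the enzyme's rate, a the side reactions while it runs, and b the side reactions while it is fully blocked. The total rate is T = E + a, and the antimycin-insensitive rate is B = b. The calculated activity is then

S = T − B = E + (a − b).

Taking changes from the same preparation's vehicle gives

ΔS = ΔT − ΔB = ΔE + (Δa − Δb).

A side reaction that adds equally to both cuvettes cancels. One that runs faster under antimycin lowers S with E untouched. Yet true inhibition, offset by an equal side reaction in both cuvettes, also gives a flat T and a raised B. Two slopes cannot separate these cases.

Resveratrol at 50 μM appears to produce that pattern in mouse brain mitochondria. It is not established for yeast, but quercetin is redox-active, so plot T, B and S at every dose in identical absolute units, with confidence intervals on the changes across preparations.

If T falls and B holds, conclude that the data support inhibition. If both rise equally, subtract normally. If B rises as S falls, report exactly that, and seek independent evidence before deciding about inhibition.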